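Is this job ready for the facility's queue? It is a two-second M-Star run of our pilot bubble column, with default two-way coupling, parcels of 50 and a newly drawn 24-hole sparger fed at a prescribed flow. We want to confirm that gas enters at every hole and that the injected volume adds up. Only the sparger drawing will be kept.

You are grouping the bubbles that move the liquid, and a group can be assigned less force than its members would exert separately. With M-Star's square-root default, fifty push like seven, which can halve circulation. A pilot study of velocities would need the third-law coupling exponent set to 1.

Your liquid may well be sluggish too. However, where gas enters and how much enters are fixed by the inlet definition, whatever the liquid does afterwards, and you are carrying no flow results forward. Submit the job as written. Check that all 24 holes release parcels, and compare the cumulative injected volume with the prescribed flow multiplied by two seconds.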